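When you expand sorted stem-like (CD44-high/CD24-low) and non-stem (CD44-low/CD24-high) mammary cells to compare them, serum-free mammosphere medium looks like the safe way to preserve stemness. In attached cultures of the ras-transformed human mammary epithelial line HMLER, it spoils the comparison. Within two weeks, the stem-like culture becomes mixed with epithelial-looking CD44-low/CD24-high cells, and the sorted non-stem fraction dies. Attached in complete medium with 10% serum, both fractions keep their phenotypes for about a month. This rests on limited work in one line, and results differ between labs, so check it in your own cells, even if they are HMLER.

The medium makes the difference, but the responsible component is unknown, because the two media differ in much more than serum. The new epithelial cells may arise by differentiation of stem-like cells, although outgrowth of rare cells carried through the sort is also possible.

Suspension culture gives a misleading impression. When unsorted cells grow as spheres, the same mammosphere medium raises the stem-like share, because non-stem cells survive poorly and only stem-like cells divide. That enrichment doesn't show that the medium will keep an attached, sorted culture pure.

To choose a medium and expand the cells, work as follows.

1. Sort both fractions to high purity. Above 99.5% works.
2. Grow each fraction attached for 14 days in complete medium, alongside any other medium you are considering. A complete medium that works is DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin, plus 1 µg/mL puromycin for resistant lines only.
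3. Compare viability, morphology and CD44/CD24 profiles with those of the freshly sorted cells. Stem-like cultures should stay mesenchymal and CD24-low, and non-stem cultures epithelial and CD24-high.
4. Recheck the markers on assay day, using parental cells as a gating reference. If CD24 rises or epithelial islands appear in the stem-like culture, check the medium before re-sorting.

The stem-like fraction's stability doesn't carry over to xenografts, where it partly differentiates, especially after prolonged growth. The mammosphere medium meant here is MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. It isn't established what happens in other serum-free formulations, in other lines or primary tumour cells, or beyond about a month in culture.

For attached expansion, start with complete medium containing serum rather than mammosphere medium, and commit to it once your own comparison shows both fractions alive and distinct. If no medium achieves that, assay soon after sorting.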